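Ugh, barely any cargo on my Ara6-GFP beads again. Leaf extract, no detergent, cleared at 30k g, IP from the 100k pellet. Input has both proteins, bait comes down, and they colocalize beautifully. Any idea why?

I suspect you're throwing away the cargo-bearing endosomes in the 30,000 g pellet, so capture from that instead. Ara6 sits largely on multivesicular bodies, many of which sediment at that force. Your 100,000 g pellet could then contain enough Ara6 on small vesicles and fragments to give good bait recovery, while its cargo sits in other vesicles.

The best pellet may vary with the cargo, so resuspend both from one extract without detergent and capture separately. Compare eluates for total cargo and cargo relative to bait, since a crude pellet can contain both proteins without their sharing a compartment. Also blot equal proportions of the starting extract, both pellets, the final supernatant and the unbound fractions for both proteins.

- If the 30,000 g eluate has more cargo, the clearing spin is the likely culprit. Clear at 1,000 g for 10 minutes, then at 3,000 to 5,000 g for 10 minutes to remove most remaining chloroplast material, and pellet at 30,000 g for an hour.

- If a soluble cargo turns up in the final supernatant, the endosomes may be breaking, although vacuolar cargo ends up there too. Chop fresh leaves with a razor in cold buffer containing 0.3 M sucrose, avoid freezing, and capture straight from the gently cleared supernatant, since resuspension also causes leaks.

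- If cargo reaches both IPs but stays unbound, you may be catching the wrong Ara6 pool or too little of it. Check that the bait is full length, because free GFP competes for beads, and use magnetic beads, since endosomes cannot enter the pores of agarose.

- If cargo disappears across the fractions, suspect proteolysis. Add fresh inhibitors, including E-64, and shorten the prep.

Next time, I'd try the 30,000 g pellet from 1 to 2 g of leaf with the gentle clearing spins, 25 to 50 µl of magnetic anti-GFP beads for 30 to 60 minutes, and three gentle detergent-free washes. Include a free-GFP control and an ER marker, because the cruder input will raise background. If the cargo is a multipass membrane protein, elute at 37 to 50 °C, as boiling can aggregate it.

If it's still faint, the endosomal share may simply be small, since bright puncta can represent little of the total protein. Load the entire eluate, and fall back on gradient co-fractionation alongside quantified colocalization.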